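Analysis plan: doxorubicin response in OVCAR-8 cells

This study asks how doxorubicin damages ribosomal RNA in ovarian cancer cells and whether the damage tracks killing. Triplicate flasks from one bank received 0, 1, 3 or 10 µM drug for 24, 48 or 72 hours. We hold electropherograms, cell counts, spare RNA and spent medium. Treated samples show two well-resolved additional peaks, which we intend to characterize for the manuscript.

Interpretation will wait for Mycoplasma PCR on medium from these flasks. Uninfected cells typically respond with diffuse fragments, whereas infected cells can yield discrete ones. Neither matching triplicates nor intact controls exclude an infected bank. Meanwhile, the peaks will be described as possibly due to contamination.

A positive result will trigger a full repeat in verified clean cells. Conversion to a diffuse pattern will implicate infection. Because the effect's generality is unsettled and apoptosis also produces bands, peaks present in clean cells will qualify for cleavage mapping, beginning with northern probes against both 28S ends.

For clean cultures, disruption will equal abnormal area / (28S area + 18S area), with fixed boundaries and normalization to untreated controls extracted in parallel. Smears will count as signal, since excluding them would discard the expected response. We will use doses leaving more than about 5 ng/µL RNA and report every sample too degraded to score.

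Death will be confirmed by counts below starting numbers, failed drug-free regrowth and increased sub-G1 DNA. The index alone will establish neither a pathway nor survival.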